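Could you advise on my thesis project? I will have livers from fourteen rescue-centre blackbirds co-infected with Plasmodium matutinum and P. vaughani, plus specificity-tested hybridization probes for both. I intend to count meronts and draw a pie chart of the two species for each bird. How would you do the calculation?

Allow for a third slice. These probes can together reveal fewer blackbird meronts than a genus probe, so two slices could misrepresent the majority.

Add genus sections immediately before and after each liver's species sections. Count corresponding areas for A (P. matutinum), B (P. vaughani) and genus average G. If A + B stays below G beyond the genus slides' scatter, label 1 − (A + B)/G “unassigned”, leaving its cause open.

Bounds are my first suggestion, though unproven in tissue and dependent on essentially complete genus staining. Caption those charts with a P. matutinum share of A/G to 1 − B/G.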